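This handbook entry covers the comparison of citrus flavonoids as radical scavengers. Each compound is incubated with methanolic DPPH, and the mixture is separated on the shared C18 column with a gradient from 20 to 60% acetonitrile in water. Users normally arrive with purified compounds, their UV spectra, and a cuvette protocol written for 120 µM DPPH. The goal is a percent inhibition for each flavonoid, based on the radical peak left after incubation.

Copying the cuvette recipe would credit the flavonoid with too much activity or leave no peak to measure. Water-rich gradients convert DPPH to its reduced form, DPPH-H, and can remove a few tenths of a millimolar or more.

1. Prepare eluents without acid, which can create extra peaks and blur the separation of the two forms.

2. Run methanolic DPPH by itself at 0.5, 1, 1.5, 2, 2.5 and 3 mM. Use the assay's own gradient and injection volume, because loss increases with water content. Shortening the run helps little.

3. Measure the radical at 517 nm. Measure the earlier DPPH-H peak at 330 nm, since it lacks the 517 nm band.

4. Graph the radical/DPPH-H area ratio against concentration and select a final concentration on the plateau. This is the decisive step, because system losses dominate below it. Verify that the detector is not saturated. Expect to need roughly 2.5 mM, but this guide is not established across instruments. Redo the series whenever the column, gradient or injection volume changes.

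5. Increase the flavonoid so that its effect remains measurable. Combining 500 µL of 3 mM DPPH with 100 µL of 3 mM compound gives 2.5 and 0.5 mM. Incubate for 50 minutes beside a solvent control. Dilute potent compounds for dose–response work.

6. Compute inhibition from the 517 nm peaks as 100 × (control area − sample area)/control area.

7. Include inactive flavone to reveal artefacts. Both its peak and the radical peak should survive mixing unchanged.

8. Examine where the calibration line reaches zero area, however high its R². That concentration estimates a fixed loss L, which inflates inhibition at concentration C by C/(C − L). For absolute results, calculate from concentrations within the calibrated range.

9. Where practical, repeat with less water at the start. Agreement within a couple of percentage points suggests that the gradient has little influence.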